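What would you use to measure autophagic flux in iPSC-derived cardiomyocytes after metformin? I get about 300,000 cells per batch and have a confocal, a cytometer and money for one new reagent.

I'd buy a ready-made mCherry-GFP-LC3 adenovirus, or its mRFP equivalent, and use the confocal. Imaging needs few cells, adenovirus transduces cardiomyocytes well, and you avoid the losses and stress of dissociating them for flow. This assumes you can borrow bafilomycin A1 or chloroquine.

- Plate about 20,000 to 25,000 cells per well in a coated 96-well imaging plate, giving roughly twelve wells, and let them resume beating.
- Try MOIs of about 5, 20 and 50 once, choose the lowest giving clear puncta, and allow 48 hours for expression.
- Compare vehicle and metformin, each with and without 100 nM bafilomycin for the final 2 to 4 hours. A reasonable start is 1 mM for 24 hours, although that far exceeds therapeutic plasma levels. Use spare wells for starvation.
- Image live at fixed settings and count yellow and red-only puncta in at least 30 cells per condition, with three differentiations as your replicates.

More red-only puncta, together with greater accumulation of yellow puncta under bafilomycin, indicates increased flux. Keep an untransduced well for autofluorescence and standardise feeding, since glucose strongly affects the metformin response.

If you can't borrow an inhibitor, the reporter alone is still informative. If you already own an LC3B antibody, buy bafilomycin instead and compare endogenous puncta with and without it.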